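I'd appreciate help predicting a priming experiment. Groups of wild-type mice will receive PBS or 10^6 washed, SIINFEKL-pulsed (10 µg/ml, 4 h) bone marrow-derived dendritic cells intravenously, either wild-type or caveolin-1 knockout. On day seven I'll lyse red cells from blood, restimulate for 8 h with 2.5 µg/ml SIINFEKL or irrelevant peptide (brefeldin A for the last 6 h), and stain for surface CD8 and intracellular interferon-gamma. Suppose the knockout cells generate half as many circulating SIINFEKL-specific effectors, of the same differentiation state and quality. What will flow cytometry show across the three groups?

I start with what makes a cell positive. The injected dendritic cells present SIINFEKL on H-2Kb and prime endogenous CD8 T cells, whose effectors should be circulating by day seven. During restimulation, the peptide binds directly to class I on the blood leukocytes, so the readout no longer depends on the donor cells or their caveolin-1. Two hours without brefeldin A followed by six with it allows ample activation and cytokine accumulation.

My first concern is that interferon-gamma staining counts only responsive cells, so poorer function could masquerade as lower numbers. To create or erase a twofold difference, though, the responding fraction would itself have to differ about twofold between groups. Here the effectors have the same differentiation state and quality, and they receive the same saturating peptide dose. I should miss the same proportion in each group, leaving the ratio intact.

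I also wonder about background, including responses to serum proteins carried by cultured dendritic cells. That would compress the raw ratio if it approached the size of the specific response. Such responses are mainly among CD4 cells, however, and the CD8 gate and irrelevant-peptide subtraction should deal with the small remainder.

I therefore expect PBS mice to sit at background with either peptide, roughly 0.1% of CD8 cells or less. Recipients of wild-type cells should show a distinct interferon-gamma-positive CD8 population with SIINFEKL, and recipients of knockout cells should show about half that frequency after background subtraction, given broadly similar total CD8 counts. As a rough illustration, 2% in the wild-type group would correspond to 1% in the knockout group, although the absolute level depends on dendritic cell maturation. The positive cells should be similarly bright in both immunized groups, and irrelevant-peptide samples should stay near background throughout.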